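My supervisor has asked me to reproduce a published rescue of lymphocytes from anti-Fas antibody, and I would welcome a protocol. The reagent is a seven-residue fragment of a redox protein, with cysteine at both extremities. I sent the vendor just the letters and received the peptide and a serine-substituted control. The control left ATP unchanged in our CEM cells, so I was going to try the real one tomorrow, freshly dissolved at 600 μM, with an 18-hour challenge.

Tomorrow's experiment is more likely to damage the cells than to rescue them. A vendor given only letters normally supplies free ends, while authors often use those same letters as shorthand for an acetylated, amidated peptide. When cysteines occupy the ends, that difference can reverse the result. Your control offers no reassurance, because a serine analog can be harmless while its uncapped cysteine counterpart is very toxic. Dissolving it freshly will not help either.

1. Find the termini on the certificate today and compare them with the published methods. H- and -OH mean that yours is uncapped. In that case, order both peptides again with Ac- and -NH2 specified.

2. Use tomorrow's cells for an 18-hour titration without antibody, spanning about 10 to 600 μM in your usual medium and at your usual density. Expect the upper doses to fall well below untreated cells. The warning rests on little evidence, so the threshold must come from your own plate. If you see damage, repeat with catalase to test for a contribution from peroxide.

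3. When the capped batch arrives, incubate it with dithiothreitol at 37°C for 30 minutes. You need at least one mole per mole of disulfide. Adjust the amount using Ellman's reagent, discounting the color produced by the reductant, and put matching carryover into every control.

4. Titrate this batch alone as well. Express each reading as 100 × (treated − blank)/(untreated − blank), and accept only doses scoring approximately 90 or higher.

5. Give an accepted dose together with anti-Fas. Compare it with antibody alone and with antibody plus the capped serine analog, which tells you whether the effect depends on thiols.

6. Score a dead-cell stain as well as ATP. Report rescue when both improve, and treat better staining with depleted ATP as a possible delay in death.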